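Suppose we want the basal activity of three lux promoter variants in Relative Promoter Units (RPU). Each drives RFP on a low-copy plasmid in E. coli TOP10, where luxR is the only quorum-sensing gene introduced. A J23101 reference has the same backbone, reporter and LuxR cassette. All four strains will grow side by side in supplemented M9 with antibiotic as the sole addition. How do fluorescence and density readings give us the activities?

Let F and OD be background-subtracted fluorescence and optical density. Fluorescence accumulates in proportion to the amount of cells and to their promoter activity P, so in steady exponential growth, dF/dt = k × P × OD. The factor k collects plasmid level, translation, reporter maturation and instrument gain.

Dividing by OD gives S = (dF/dt)/OD = kP. We assume that matched constructs grown alike share the same k. Then S(test)/S(reference) = P(test)/P(reference), which is RPU provided the reference promoter is working at its normal level.

That condition fails when the reference has both LuxR and its inducer, the acyl-homoserine lactone AHL. Together they repress J23101, shrinking the denominator and inflating the ratio. Here, however, no AHL goes into the medium, and the cells have no synthase to make it. The repression needs both components, so no term for it enters the equation.

The fully matched reference is therefore the right one. Grow all four strains identically, average S over exponential growth, and report each variant's basal activity as S(variant)/S(J23101).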